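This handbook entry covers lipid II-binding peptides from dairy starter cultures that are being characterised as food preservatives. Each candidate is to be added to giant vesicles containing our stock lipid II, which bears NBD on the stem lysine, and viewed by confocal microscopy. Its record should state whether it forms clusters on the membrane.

1. Image treated and untreated vesicles. Accept clear peptide-dependent patches, since the record asks only whether clustering occurs.
2. Hold back any negative. The stock probe misses real clustering by plectasin. That is not an established rule for other peptides, but even one that leaves the stem free is not guaranteed a reliable result.
3. Obtain custom lipid II with NBD at the far end of the isoprenyl tail, because this placement makes plectasin's clusters visible.
4. Run both probes at 0.4 mol% in otherwise identical vesicles. Include untreated samples to expose background patches, and teixobactin to show that the assay works.
5. Retain the stock probe if both now give similar clusters, as changing would gain nothing.
6. If only the tail probe gives clusters, or neither does, examine the peptide by atomic force microscopy on membranes with 1% unlabelled lipid II and without any. Both dyes could mislead, so assembly needs its own test.
7. Switch probes when tail-only clustering is confirmed this way. Record the original result as a false negative, without assigning a cause.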